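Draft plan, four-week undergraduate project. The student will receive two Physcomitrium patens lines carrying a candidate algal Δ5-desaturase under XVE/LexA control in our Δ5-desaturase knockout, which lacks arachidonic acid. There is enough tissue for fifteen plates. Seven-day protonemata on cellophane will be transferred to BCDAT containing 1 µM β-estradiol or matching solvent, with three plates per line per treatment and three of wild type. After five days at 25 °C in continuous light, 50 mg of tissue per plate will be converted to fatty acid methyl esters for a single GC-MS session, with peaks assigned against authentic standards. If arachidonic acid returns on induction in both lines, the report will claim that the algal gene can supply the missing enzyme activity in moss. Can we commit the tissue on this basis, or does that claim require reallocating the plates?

Two lines, two treatments and three replicates take twelve plates, and wild type takes the remaining three, so any extra control costs me something. The obvious candidate is the parental knockout with estradiol, or an empty-vector line. Would the claim fail without it?

It would if estradiol or activated XVE could restore arachidonic acid without the algal gene. But the native desaturase is knocked out and the background lacks the product. XVE is a transcription factor with no desaturase activity, and estradiol is not a fatty acid precursor. I would have to invent a silent second enzyme that induction happens to awaken, and nothing here points to one. An insertion effect is similarly unconvincing if both lines respond, while the solvent plates cover the vehicle and would expose contaminating wild-type tissue. A leaky promoter might put some product in those plates, but a clear rise on induction would still be interpretable.

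Could I misidentify the peak? The precursor, dihomo-γ-linolenic acid, and other C20 fatty acids may run nearby, but retention times against authentic standards together with mass spectra should distinguish them. Wild type shows that the preparation and instrument detect arachidonic acid in moss during that same session, so those plates earn their place.

Could the experiment miss real activity? The knockout leaves precursor synthesis intact, 1 µM estradiol is a normal inducing dose, and five days gives growing protonemata time to make new lipid. Arachidonic acid is normally abundant in this moss, so 50 mg should reveal even partial restoration. Poor expression would make a negative result ambiguous, but would not undermine a positive one. And the claim is only that the gene supplies the missing activity in moss, which needs neither wild-type levels nor purified enzyme.

I'm confident the design supports that claim if both lines respond, and I'll commit the fifteen plates as drafted.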